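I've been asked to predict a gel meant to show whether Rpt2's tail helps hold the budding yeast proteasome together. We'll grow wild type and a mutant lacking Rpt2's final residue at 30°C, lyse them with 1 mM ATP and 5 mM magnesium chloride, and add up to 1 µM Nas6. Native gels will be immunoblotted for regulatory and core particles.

The usual worry is that tail mutations impair gate opening and distort peptidase staining, but we're detecting with antibodies.

I'm less comfortable treating a slightly shortened part as an absent one. Partial disabling can leave enough function to make the target look irrelevant. The inhibitor LDN-193189, for instance, silences SMAD1/5 signalling triggered by BMP but only dampens that triggered by TGF-β, so it can understate the branch's importance.

Our mutant keeps two of its three docking residues, including a tyrosine that might still touch its pocket, though that's untested. I expect lanes resembling wild type, which would tempt us to dismiss the tail.

That prediction rests on a particular fact: losing one residue sensitizes Rpt3 and Rpt5 mutants, whereas Rpt2 responds once the whole motif is gone. I'll propose deleting all three residues, which leaves enough 26S to assay. Then I'd expect a modest loss of doubly capped proteasomes and a gain of free regulatory particle, and I can raise Nas6 to 10 µM if the shift is faint.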